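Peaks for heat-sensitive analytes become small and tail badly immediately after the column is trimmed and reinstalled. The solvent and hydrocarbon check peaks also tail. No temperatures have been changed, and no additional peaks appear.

The likeliest cause is a poor column cut or the wrong insertion depth in the inlet. Hydrocarbons and solvent are largely indifferent to active sites, so their tailing points to dead volume or disturbed flow. With unchanged temperatures and no new peaks, thermal breakdown is unlikely to be the main problem.

Leak check the fittings with an electronic detector while they're still pressurized. Then cool the inlet and oven, shut off the carrier and work through these:

- The end may be ragged, angled or partly blocked with ferrule debris. Thread on the nut and a new ferrule first, then remove a few centimeters with a ceramic wafer. Check with a magnifier that the cut is clean and square.
- The tip may sit too high or low, where it isn't swept properly. Measure the depth specified for your inlet. Pushing the column through an old septum before adding the nut gives you a stop that holds the position.
- The fitting may leak, or overtightening may have cracked the column. Cut back past any damage and tighten only enough to seal. Shifted retention or raised air background on an MS supports a leak, although trimming alone makes peaks slightly earlier.

One careful reinstallation fixes all three. Purge for 10 to 15 minutes before heating, then make a split injection of methane or butane. A narrow, symmetrical peak shows that the flow path is sound, and you can follow it with the hydrocarbon check and an analyte standard.

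If everything still tails, check that the liner is intact, seated and free of fragments, and that the split vent flows properly. Remake the detector connection too if it was disturbed. If the hydrocarbons recover but the analytes stay small or tail, there is also surface activity, so fit a fresh deactivated liner and replace the inlet seal if it's scratched or dirty.

Once the shapes and areas are back, update the column length and retention windows before running samples.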